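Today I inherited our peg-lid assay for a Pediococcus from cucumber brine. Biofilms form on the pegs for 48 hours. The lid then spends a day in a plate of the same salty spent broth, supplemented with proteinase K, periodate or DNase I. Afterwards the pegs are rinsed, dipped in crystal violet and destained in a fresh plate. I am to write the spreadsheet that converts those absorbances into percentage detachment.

The pegs are stained after a whole day of digestion, so the reagents can change how the remaining film takes up dye as well as how much remains. Protease and periodate can both make an established film darker, perhaps by opening it up without releasing the cells. That mechanism is unproven, but a sheet that clips negative detachment to zero would hide the effect.

I will report relative staining instead: R = (treated peg − reagent blank peg) / (control peg − buffer blank peg), with two-sided tests. Blank pegs carry no cells. Controls need every stock ingredient, especially any SDS, which can bind the dye.

Values above one will trigger attached cell counts on parallel pegs. Equal or fewer cells would suggest altered dye binding, while more would suggest growth or better retention. Values near one will trigger a reagent activity check.

DNase could give the only decrease, since DNA may still support a two-day film and salt need not stop the enzyme. I will also request pegs stained before treatment, and photographs before destaining.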